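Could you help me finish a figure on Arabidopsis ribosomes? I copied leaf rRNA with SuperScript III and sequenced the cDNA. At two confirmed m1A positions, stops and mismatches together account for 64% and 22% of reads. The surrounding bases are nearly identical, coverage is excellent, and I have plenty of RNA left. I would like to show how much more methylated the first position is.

Those reads cannot tell you which position is more methylated. The enzyme sometimes copies m1A correctly, hiding it, and even sites with similar neighbours can differ severalfold in visibility. Matching oligonucleotide standards may not reproduce native behaviour either.

From your remaining RNA, isolate a fragment containing each site alone. Digest each to nucleosides and run LC-MS with an isotope-labelled internal standard. Plot occupancy as (m1A/A) times the fragment's adenosine count, allowing roughly 10% error. Evidence for unequal detection is limited, so check your own pair by dividing each signal by its occupancy.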